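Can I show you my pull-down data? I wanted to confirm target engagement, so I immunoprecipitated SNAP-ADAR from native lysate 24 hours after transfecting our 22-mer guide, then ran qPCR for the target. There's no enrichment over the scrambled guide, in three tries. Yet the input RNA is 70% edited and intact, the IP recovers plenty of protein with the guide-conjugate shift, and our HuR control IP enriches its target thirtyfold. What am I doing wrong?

Probably nothing. Short SNAP-ADAR guides appear to bind briefly and leave, even when chemically stabilized, while the edit remains. Few transcripts may carry a guide at any moment, and a 22-mer can also let go during lysis and washing. Your controls show that the RNA, conjugation and IP are fine, but HuR binds stably enough to survive a native IP, which your complex may not. The 70% editing is itself strong evidence of engagement, provided it is absent with the scrambled guide.

If you need physical evidence, these are the explanations I'd consider, in order:

- The complex is too short-lived to recover. Crosslink before lysis, starting with 0.1 to 0.3% formaldehyde for 10 minutes at room temperature, then quench with 125 mM glycine. Reverse with proteinase K and heat before extracting RNA. Formaldehyde is the better choice because 254 nm UV crosslinks proteins poorly to duplex RNA.
- By 24 hours, most of the target is already edited and may be held less well. Editing records past visits, whereas the IP measures current occupancy. Try 3, 6 and 12 hours, and consider a catalytically inactive E-to-A mutant, which keeps the target unedited, though it won't necessarily trap it.
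- The qPCR misses the bound RNA. A tightly bound modified guide can block reverse transcription, and RNA nicked during the IP loses distant amplicons. Use random priming and a short amplicon close to, but not spanning, the guide site.

For the next attempt, I'd compare native and crosslinked samples at 6 and 24 hours, with scrambled and benzylguanine-free guides as controls. Express recovery as percent input, alongside an unrelated transcript. Rescue by crosslinking points to dissociation, while better early recovery points to timing. You can check the third possibility first using leftover RNA.

If that is also negative, I'd stop doing pull-downs. Showing that editing is lost with a mismatched guide and falls without benzylguanine makes a convincing engagement argument. Don't rely on competition with excess unconjugated guide, since a competitor that also leaves quickly may barely reduce editing.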